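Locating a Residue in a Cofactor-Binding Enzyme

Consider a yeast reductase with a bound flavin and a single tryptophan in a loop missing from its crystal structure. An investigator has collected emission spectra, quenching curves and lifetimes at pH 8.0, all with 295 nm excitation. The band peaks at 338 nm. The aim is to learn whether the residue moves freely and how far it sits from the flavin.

Light at 295 nm excites ionized tyrosine as well as tryptophan. Although free tyrosine has a pKa near 10.5, some proteins lower it to 7-8, leaving half or more of that residue ionized at pH 8. Tyrosinate emits at 340-345 nm, where it resembles partly exposed tryptophan and contributes to quenching curves and lifetimes. A buffer blank cannot remove it.

Begin, therefore, with a tryptophan-free variant, measured at identical concentration, pH and instrument settings. Negligible emission permits conventional analysis. Otherwise, fit a pKa to the variant's 295 nm absorbance over a pH series, running free tyrosine in parallel. A transition near the working pH is suggestive rather than conclusive, so check for contaminants, unfolding and flavin changes. Because mutation may change the background, a difference spectrum is only an estimate.

When the variant emits, label the site with 7-azatryptophan. Grow and wash a tryptophan auxotroph, starve it for about 30 minutes, and supply the analogue before inducing expression. Excite the product at 310-320 nm and observe near 380 nm. Unlabelled enzyme must show no band, and labelled enzyme must retain its activity and kinetics.

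For mobility, fit the anisotropy decay to r(t) = r₀exp(−t/θ). A mobile side chain has θ near 1 ns, whereas a fixed one tumbles with the protein. Motion alone does not prove exposure.

For distance, measure donor lifetimes with flavin (τDA) and without it (τD). Calculate E = 1 − τDA/τD and R = R₀(1/E − 1)^(1/6), using the half-transfer distance R₀ for your donor and flavin. Removing flavin may disturb the fold, so cross-check against enhanced acceptor emission. R₀ varies as the sixth root of the orientation factor κ², whose customary value of 2/3 assumes free rotation. A value of 0.02 roughly halves the distance, so quote a range for a fixed residue.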